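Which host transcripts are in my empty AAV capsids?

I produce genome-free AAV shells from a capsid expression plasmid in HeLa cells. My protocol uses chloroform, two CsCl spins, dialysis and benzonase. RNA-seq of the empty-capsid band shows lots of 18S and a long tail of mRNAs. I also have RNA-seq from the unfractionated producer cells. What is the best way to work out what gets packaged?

Most people would first divide the band's reads by those from whole cells. That comparison highlights anything your purification favors, including RNA in cellular complexes that withstand chloroform, settle near the shells and escape benzonase. Your 18S could be there with no capsid involved, whatever published densities suggest.

You need a different denominator. Transfect the same number of cells with empty plasmid and purify them beside a fresh capsid batch, ideally in three independent rounds. At both spins, align the tubes and pull the control from the level of the capsid band, visible material or not. Match the dialysis, digestion and library preparation too.

Test capsid against control counts in edgeR. Begin with transcripts at least eight times higher in counts per million, with adjusted p below 0.01. Verify them and 18S by RT-qPCR on equal fraction volumes, since sequencing reports only proportions. Then see whether opening the shells makes them nuclease-sensitive, treating the control the same way. Your whole-cell data become useful afterward, for asking whether abundance explains the candidates.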